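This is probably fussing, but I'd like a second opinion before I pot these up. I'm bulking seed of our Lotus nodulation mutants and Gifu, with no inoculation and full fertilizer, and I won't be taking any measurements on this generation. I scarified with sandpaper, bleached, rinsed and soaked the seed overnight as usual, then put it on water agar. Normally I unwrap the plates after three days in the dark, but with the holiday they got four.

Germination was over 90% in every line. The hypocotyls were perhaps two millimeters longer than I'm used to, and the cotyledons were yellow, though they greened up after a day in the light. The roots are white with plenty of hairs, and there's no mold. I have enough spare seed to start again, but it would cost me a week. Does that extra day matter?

No, the extra day doesn't matter, so go ahead and pot them up. Slightly longer hypocotyls and yellow cotyledons are just what seedlings produce in the dark, and yours have already greened. With over 90% germination and clean, hairy roots, you would gain nothing by starting again, and the seed you harvest will be just as good.

Set them a little deeper to support the extra length, keeping the cotyledons clear of the mix. Cover them with a clear lid for the first few days, then vent it gradually. Once the pods start browning, pick them every couple of days or bag the plants, because Lotus pods shatter and can throw seed into the neighboring line.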